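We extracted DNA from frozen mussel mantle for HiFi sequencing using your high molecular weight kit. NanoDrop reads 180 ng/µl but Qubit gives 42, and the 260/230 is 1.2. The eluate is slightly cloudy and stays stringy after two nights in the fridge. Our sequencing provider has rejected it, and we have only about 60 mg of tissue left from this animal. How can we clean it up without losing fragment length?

I'd do a high-salt CTAB cleanup on the eluate and keep the tissue frozen. Cloudiness and a low 260/230 in mussel extracts usually mean glycogen and mucopolysaccharide carryover. RNA may also inflate the NanoDrop reading, while undissolved DNA can make Qubit read low.

First measure the top, middle and bottom by Qubit, since large differences indicate uneven dissolution. Then try this on a quarter to a half of the sample, using wide-bore tips and no vortexing:

1. Dilute to about 200 µl in 10 mM Tris, pH 8, add RNase A to 100 µg/ml, and incubate for 30 minutes at 37°C.
2. Bring NaCl to 1.4 M before adding CTAB to 1%, maintaining that salt concentration because DNA precipitates with CTAB in low salt. Incubate for 15 minutes at 55°C.
3. In a fume hood, add an equal volume of 24:1 chloroform:isoamyl alcohol and mix gently for ten minutes. Spin at 10,000 × g for ten minutes at room temperature. Take the upper phase, avoiding the interface, and repeat.
4. Add 0.7 volumes of room-temperature isopropanol, without glycogen carrier. Spool any threads, which leaves more contaminant behind, or otherwise spin for 15 minutes.
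5. Wash twice with 70% ethanol, dry only briefly, and dissolve in 30 to 50 µl of your provider's preferred buffer overnight at room temperature.

Aim for a 260/280 of 1.8 to 2.0, a 260/230 near 2.0, and NanoDrop within about 50% of Qubit. Check by Femto Pulse that most DNA exceeds 30 kb. Clear but viscous DNA is normal.

You could lose half, so keep the supernatants and ask your provider about low-input libraries. If chloroform isn't an option, spin out the haze and try 0.45× AMPure PB beads, although polysaccharides can carry through.

If cleanup fails, extract 25 to 30 mg of the remaining tissue with CTAB and proteinase K, followed by a Genomic-tip, leaving enough for one more attempt.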